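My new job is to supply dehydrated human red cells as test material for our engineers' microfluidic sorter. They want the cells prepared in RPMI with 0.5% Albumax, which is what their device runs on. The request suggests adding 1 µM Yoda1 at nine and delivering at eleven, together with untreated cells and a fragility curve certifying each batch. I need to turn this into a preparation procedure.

A fragility curve arises because red cells swell in dilute saline until they burst. Cells that start with less water tolerate more dilution, so their curve lies at lower tonicity. Yoda1 gets them there by admitting calcium, which opens Gardos channels, and water follows once potassium loss exceeds sodium entry.

That takes under 30 minutes in saline with 2 mM calcium. In RPMI/Albumax I should allow about 6 hours, probably because it contains only 0.42 mM calcium. For the first 3 hours or so the curves should coincide, so an eleven o'clock batch would probably fail certification. I need a pilot before promising a delivery time.

1. I will split cells from about four donors into drug and vehicle flasks at 37 °C, sampling both at 0.5, 3, 6 and 24 hours. The last two samples matter most.
2. My positive control will receive 1 µM Yoda1 for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, beside its own vehicle tube.
3. I will add 10 µL of each suspension to 250 µL of each graded hypotonic saline, wait 5 minutes, centrifuge and read supernatant absorbance at 415 nm.
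4. Four-parameter sigmoid fits will give C50, the tonicity of half-maximal lysis. I am looking for a negative C50(treated) − C50(vehicle). An early shift confined to saline means the medium is slowing things down. If neither shifts, I will troubleshoot the stock and assay.
5. I will verify late shifts through pellet water, (wet mass − dry mass)/dry mass, corrected for trapped medium, and check that more potassium was lost than sodium gained.

The six-hour figure rests on slim evidence, and fresh cells may differ from precultured ones. I will add intermediate samples around my own onset and repeat the pilot if we raise the dose or calcium. For now, I will tell the engineers to expect next-day delivery.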